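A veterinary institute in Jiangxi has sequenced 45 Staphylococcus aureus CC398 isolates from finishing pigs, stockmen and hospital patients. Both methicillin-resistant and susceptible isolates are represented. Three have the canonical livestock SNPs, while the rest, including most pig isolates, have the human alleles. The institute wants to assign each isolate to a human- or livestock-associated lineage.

Begin with inheritance. The livestock alleles mark descent from one branch, the classic lineage prevalent in Europe and North America. A different branch that settled in animals would keep the "human" alleles. China has such a branch, including pig MRSA. Hence:

Human SNP calls = human-associated isolates + regional livestock isolates + unresolved isolates.

Cutting a tree in two at the classic branch merges the same groups. Separating them requires relatives with known hosts, so build a recombination-masked core tree with Chinese animal genomes, regional worker and patient genomes, and international references. Retain methicillin-susceptible isolates, because they form most of the regional clade.

Host history also shapes gene content. The genes scn, chp and sak counter human immunity and tend to be lost in livestock, while separate farm populations acquire different resistance genes. Mapping these onto supported clades gives the rules:

- Livestock SNPs, usually with tet(M), indicate classic livestock ancestry.
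- Human SNPs, animal relatives and no complete immune evasion cluster indicate regional livestock ancestry, supported by tet(L).
- Human SNPs and human relatives, generally with immune evasion genes, indicate human association.

Anything else stays unresolved. Since these rules concern descent, they cannot prove that a patient had animal contact.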